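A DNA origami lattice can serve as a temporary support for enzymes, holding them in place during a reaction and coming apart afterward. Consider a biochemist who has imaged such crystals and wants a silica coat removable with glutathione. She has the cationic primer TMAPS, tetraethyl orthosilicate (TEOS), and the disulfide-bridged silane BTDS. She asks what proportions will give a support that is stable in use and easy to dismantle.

Proportions are an unreliable way to tune this property. A coating reflects what deposits, and TEOS is thought to build an uncleavable framework before much bulky BTDS arrives. A feed dominated by BTDS can therefore yield crystals that withstand reduction. The remedy is complete replacement of TEOS, with extra precursor to offset slower growth.

A 40 µL crystal suspension containing 30 nM monomers is shaken at 4°C for 30 minutes with 0.75 µL of TMAPS diluted 1:9 in methanol. About 1.9 µL of neat BTDS is added. The sample is warmed stepwise to room temperature over roughly eight hours and shaken overnight.

Portions then spend three hours with or without fresh 10 mM glutathione, followed by washing and at least three hours in magnesium-free Tris-acetate-EDTA beside bare and TEOS-coated controls. Electron microscopy should show disassembly only in bare and reduced BTDS crystals. Failure without reduction calls for more BTDS and time.

Findings on mixtures are limited and vary between laboratories, so readers should test any blend this way and check enzyme activity separately.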